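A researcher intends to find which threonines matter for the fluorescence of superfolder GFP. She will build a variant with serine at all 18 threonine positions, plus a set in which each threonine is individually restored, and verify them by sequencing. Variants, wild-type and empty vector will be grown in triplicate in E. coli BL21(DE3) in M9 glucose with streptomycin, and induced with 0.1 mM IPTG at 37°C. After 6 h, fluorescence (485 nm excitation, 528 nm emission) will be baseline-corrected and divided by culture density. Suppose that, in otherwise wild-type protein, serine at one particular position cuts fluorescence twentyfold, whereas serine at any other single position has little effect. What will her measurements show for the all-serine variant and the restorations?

The all-serine variant should be nearly dark, at roughly 5% of wild-type fluorescence or less. Seventeen of the restorations should remain similarly dim. Restoring threonine at the one sensitive position should give a clear recovery, up to roughly twentyfold over the all-serine variant, though not necessarily to full wild-type brightness.

This pattern follows from which variants retain the damaging substitution. The all-serine protein has it, as does every restoration except one. Returning a threonine to a position where serine makes little difference cannot repair that defect. The remaining variant has the critical threonine and carries only the seventeen individually tolerated changes.

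Could those seventeen changes together impair folding or expression enough to confuse the result? Small costs can accumulate, so some loss of brightness is plausible, and its size cannot be calculated from the single substitutions. To hide the answer, however, they would have to push even the correctly restored protein down to background. That is the less likely outcome, because serine differs from threonine by just one methyl group and superfolder GFP has an unusually large folding reserve. A partial loss would be shared by all the restorations, each of which contains seventeen serine substitutions, and would not explain why one is much brighter than the others.

She should therefore see one restoration stand out from an otherwise dim set, identifying the threonine that matters for fluorescence.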